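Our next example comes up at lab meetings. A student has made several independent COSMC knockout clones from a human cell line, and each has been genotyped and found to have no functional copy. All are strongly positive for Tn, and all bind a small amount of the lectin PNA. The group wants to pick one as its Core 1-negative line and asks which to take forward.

Possibly none of them qualifies. Picking the dimmest, or cloning again, overlooks something they all inherited. The human genome also carries COSMC2, once thought to be a dead gene. Its product apparently stands in for COSMC, weakly, allowing a trickle of Core 1 synthesis by C1GALT1. You therefore cannot use the genotype to declare the leftover binding nonspecific.

Have the student build a panel of four: the parent, a COSMC knockout, a C1GALT1 knockout and a knockout of both chaperone genes. The guides and genotyping primers must tell those two similar genes apart. Strip sialic acid with neuraminidase, add PNA and record everything under the same sensitive conditions.

The comparison that counts most is between the two single knockouts. If they match, you have detected no residual Core 1. If the COSMC knockout is brighter, some probably remains, and losing that difference in the double knockout points to COSMC2. Take forward a line that passes this test. Bear in mind that this model comes from staining alone. Learning how much glycan survives, and on which proteins, takes mass spectrometry.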